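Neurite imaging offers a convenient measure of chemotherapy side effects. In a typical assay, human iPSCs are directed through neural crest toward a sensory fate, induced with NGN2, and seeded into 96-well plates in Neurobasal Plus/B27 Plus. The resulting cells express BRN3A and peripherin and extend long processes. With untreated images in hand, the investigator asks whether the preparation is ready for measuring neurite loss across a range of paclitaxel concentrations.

The timing of Plus medium matters when NGN2 neurons are meant to represent the forebrain. Exposure right after replating moves them toward posterior identity, so those cultures spend their first week in Neurobasal with B27 lacking vitamin A. This assay uses sensory neurons, a posterior fate for which that wait is unnecessary, and peripherin is an expected marker. The investigator should therefore seed in Plus as planned, apply the concentration series alongside vehicle wells, and express neurite length per surviving neuron relative to the vehicle value.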